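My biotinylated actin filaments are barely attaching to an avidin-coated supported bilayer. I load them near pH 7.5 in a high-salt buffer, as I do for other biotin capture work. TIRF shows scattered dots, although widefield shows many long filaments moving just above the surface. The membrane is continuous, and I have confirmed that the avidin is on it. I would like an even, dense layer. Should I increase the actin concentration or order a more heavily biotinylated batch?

Try loading at 50 mM KCl before doing either. Positive avidin recruits negative actin electrostatically, and your buffer screens that pull. However tightly biotin binds, it cannot hold a filament that never comes close enough. Your dots may be filaments attached at just one point.

Saturate a fresh bilayer with avidin and rinse it into the low-salt buffer. Deliver 10–100 nM actin with a cut tip, allowing ten minutes per addition, until density stops rising. Wash with five to ten chamber volumes of that buffer. You should now see stationary lines in TIRF and little waving in widefield. Recheck them in your imaging buffer.

Test specificity in a separate chamber with biotin-blocked avidin, because charge alone can retain actin. If much remains there, or if you require high salt, use neutravidin, which works at low or high salt. Native streptavidin is acidic and needs 0.5–1 M KCl.

The support for these choices is mostly qualitative, so test any intermediate salt concentration alongside its own blocked control.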